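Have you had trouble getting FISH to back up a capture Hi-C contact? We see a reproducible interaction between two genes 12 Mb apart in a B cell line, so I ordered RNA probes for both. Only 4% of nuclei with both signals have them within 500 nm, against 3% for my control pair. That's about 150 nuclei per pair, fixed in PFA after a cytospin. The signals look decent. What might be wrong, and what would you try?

My best bet is that the contact is real but rare. Capture Hi-C can reproducibly detect an interaction present in a few percent of cells, and your counts amount to about six nuclei against four or five. In order, I would consider these problems:

1. There are too few nuclei. Distinguishing 4% from 3% takes about 5,000 per pair, although a doubling takes about 750. Automate the imaging and compare whole distance distributions across replicates.

2. RNA FISH samples only transcribing alleles, and the contact may involve silent copies. Exonic probes can also mark RNA that has accumulated away from its gene, even as one compact spot, which could hide a contact. Use DNA FISH with BACs or oligo pools covering roughly 100 kb around the actual interacting fragments. If you keep the RNA probes, check by combined RNA and DNA FISH that each spot sits at its locus in these cells.

3. Cytospinning distorts distances by flattening nuclei. Settle cells on poly-L-lysine, fix in 4% PFA for 10 minutes, and take stacks at 200 nm steps, correcting chromatic shift with beads.

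4. The control may be close too. Use the same anchor with a noninteracting site 12 Mb away, matched for activity.

First replot your existing distances as cumulative curves, and check the contact against other active regions at that separation, since it may just reflect shared compartments. Then run DNA FISH on settled cells. If well-powered distributions still match, try 4C from both ends and report an enriched contact without claiming stable pairing.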